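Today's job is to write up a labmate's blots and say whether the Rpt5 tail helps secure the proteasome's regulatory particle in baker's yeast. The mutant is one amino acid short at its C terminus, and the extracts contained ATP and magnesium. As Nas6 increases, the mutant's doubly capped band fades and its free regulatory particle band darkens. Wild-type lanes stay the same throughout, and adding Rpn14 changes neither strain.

A tail missing only its last residue may still help hold the proteasome together, so a lack of response to Nas6 is ambiguous. That happens with Rpt2, and it calls for deleting all three motif residues. But I have an Rpt5 mutant that already dissociates, with clean controls. Any remaining tail function could only make me underestimate its role, so I need no further strain for this yes-or-no question. I will write that the Rpt5 tail helps stabilize the junction between the regulatory and core particles.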